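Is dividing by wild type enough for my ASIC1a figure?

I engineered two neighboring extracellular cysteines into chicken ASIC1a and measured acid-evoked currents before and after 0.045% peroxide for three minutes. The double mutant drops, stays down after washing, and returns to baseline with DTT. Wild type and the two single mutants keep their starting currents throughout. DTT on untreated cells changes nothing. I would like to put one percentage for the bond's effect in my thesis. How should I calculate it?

Dividing by wild type is right for these data. Take the peak current after peroxide over the peak before for every cell, then average within each construct to get R. Your percentage is 100 × (1 − R_double / R_wildtype).

That calculation becomes too generous when peroxide attacks a free engineered thiol and lowers current without forming any link. The warning sign is a single mutant that falls further than wild type and stays down in DTT. In that event you would correct for the singles and check the answer with another reagent, such as a short application of dilute copper.

You have already shown that both of your singles keep their current. There is therefore no single-cysteine loss to remove, and the double mutant's complete recovery in DTT agrees with that. Keep your peroxide data and make the figure.

I would plot all four constructs, with the wash and DTT values, so an examiner can follow the reasoning. Label the number as inhibition of whole-cell current. Some channels may have stayed unlinked, so the effect on an individual bonded channel could be larger.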